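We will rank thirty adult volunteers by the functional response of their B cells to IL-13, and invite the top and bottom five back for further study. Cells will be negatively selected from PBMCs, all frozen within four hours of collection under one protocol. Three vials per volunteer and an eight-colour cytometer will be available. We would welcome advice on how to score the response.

Uneven sample handling is the obvious objection to such a ranking, but your uniform freezing procedure answers it.

My concern is that the aim is a completed response, while the most convenient scores come from partway along the pathway. An intermediate can look normal even though a later requirement fails. In nerve terminals, two of the three proteins that drive transmitter release still give a proximity signal after the third is cut and release stops, probably because they continue to pair.

The tempting intermediate here is phosphorylated STAT6, and it could put poor responders in your top five. Volunteers will differ in a truncated IL-13Rα1 isoform that supports this phosphorylation yet antagonises later gene induction. Surface receptor staining won't help, since it detects both forms.

Please specify a downstream score. Culture each volunteer's cells for about 24 hours with and without 20 ng/mL IL-13, stain for viability, CD19 and CD23, and rank on the difference in the percentage of live B cells expressing CD23. Freshly isolated cells are an unsuitable baseline, because their CD23 falls quickly in culture. List 30-minute pSTAT6 as a secondary endpoint, and retest both extremes from another vial before sending invitations.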